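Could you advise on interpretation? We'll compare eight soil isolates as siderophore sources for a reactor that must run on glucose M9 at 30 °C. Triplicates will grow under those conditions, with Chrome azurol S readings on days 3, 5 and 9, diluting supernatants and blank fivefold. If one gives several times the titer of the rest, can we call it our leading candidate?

Whenever assorted strains share a medium, I ask whether the losers were simply ill suited to it. Some eggplant lines, for reasons unknown, yield no embryos from anthers on the standard medium but do so on another. Siderophore screens have a similar weakness, since a strain that reads negative on glucose may produce abundantly on succinate.

For that to mislead you, however, the test conditions must differ from those available in use. Your reactor has to run on the medium you are testing, and talent on another substrate would earn you nothing there. When a process dictates the feedstock, that is the right feedstock for ranking.

So yes, a consistent severalfold lead would identify your leading candidate for this reactor. Run the glucose comparison as planned and take that strain forward.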